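Biochemists ordinarily trust an initial rate to show how much enzyme has refolded. But a chaperone that repeatedly binds loose subunits postpones their assembly into active enzyme. The rate can climb for ten minutes or more, and an early measurement misses much of the yield.

Likewise, an hour suits measuring gene induction in fly brains stimulated by light or heat. With potassium chloride the response comes later, nobody knows why, and that harvest catches little. Both measurements close before the response has developed.

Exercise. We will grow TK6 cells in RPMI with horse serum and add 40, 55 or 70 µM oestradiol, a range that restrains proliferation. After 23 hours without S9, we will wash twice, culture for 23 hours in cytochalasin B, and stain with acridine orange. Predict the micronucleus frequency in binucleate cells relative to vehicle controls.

Solution. A routine interval is being applied to a system running below normal speed, so lateness may register as inability. Oestradiol imposes a delay, as the chaperone does, and washout comes prematurely, like the one-hour harvest. Expect a misleadingly normal frequency, probably because few cells complete mitosis during treatment.

Unlike the enzyme assay, this one isn't rescued just by the later reading. A day of oestradiol can test negative even with cytotoxicity and a day's recovery. Before accepting that result, include 48 hours of continuous exposure, then wash and give 23 hours in 4.5 µg/mL cytochalasin B, harvesting alongside matched controls at 71 hours.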